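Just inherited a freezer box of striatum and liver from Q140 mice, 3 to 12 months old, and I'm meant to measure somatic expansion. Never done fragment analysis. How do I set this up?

PCR across the CAG repeat with one FAM-labelled primer, then size the products on a capillary sequencer. Use a published Htt knock-in assay, and try a few young and old samples first. Expansion shows as a rightward tail of peaks 3 bp apart, often forming a second hump in older liver.

- Extract DNA from 10 to 20 mg of tissue (less is fine for striatum) by column and quantify by Qubit.
- Use 50 to 100 ng per reaction, a GC-rich PCR system and about 30 cycles, in duplicate. Keep input and cycles fixed, since PCR favours shorter repeats.
- Mix 1 µl product with 9 µl Hi-Di and 0.5 µl LIZ 1200, heat at 95°C for 3 minutes and chill. Tell your facility to expect about 500 bp and upwards.
- Export peak heights from GeneMapper, diluting and rerunning anything saturated.

For an expansion index, keep the main peak and those to its right above 10% of its height. Multiply each peak's share of their summed height by its distance in repeats from the main peak, then add them up. TRACE can automate this. Small bumps within the expanded tail can change position and height between PCRs, so if you ever report them individually, check that they recur in at least three to five reactions per sample.

Ask whether tail DNA or genotyping records survive, because inherited length varies between mice and affects expansion rate. Otherwise, use each mouse's unexpanded striatal peak as its reference. Mix ages across plates, with a blank and one shared control on each.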